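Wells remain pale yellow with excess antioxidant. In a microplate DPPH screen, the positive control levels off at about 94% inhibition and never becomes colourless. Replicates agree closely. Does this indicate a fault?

No, this is the expected endpoint. Antioxidants convert purple DPPH to its reduced form, which is pale yellow, so even a complete reaction does not become colourless. The products absorb slightly at 517 nm, and the plate and solvent add some background. A plateau around 90 to 96% is therefore normal, and your close replicates support a working assay. With a control absorbance of 0.90, for example, 94% inhibition leaves only about 0.05.

You can carry on with the screen, keeping three things in mind:

- Treat about 94% as the assay's ceiling. When fitting a dose response curve, let the upper plateau float, because forcing it to 100% can bias the fit.
- Dilute and retest any samples that reach that ceiling, since they have used up the DPPH and cannot be ranked against one another. A twofold series covering roughly 20 to 80% inhibition works well.
- For coloured samples, subtract a blank containing sample and solvent without DPPH, so that their own absorbance does not hide activity.

Record the positive control's plateau and IC50 with each run. The IC50 is the more useful check on performance, because an excess of antioxidant can still reach the plateau after its stock has partly degraded.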